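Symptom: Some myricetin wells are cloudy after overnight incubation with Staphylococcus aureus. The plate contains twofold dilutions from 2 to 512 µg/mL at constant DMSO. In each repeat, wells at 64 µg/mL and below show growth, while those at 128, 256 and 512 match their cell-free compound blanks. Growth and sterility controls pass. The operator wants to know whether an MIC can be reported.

Assessment: Cloudy wells need special interpretation when they lie above an inhibitory concentration, or when only high doses were tested. Some flavonols lose their effect at two to four times the MIC, so a sparse screen can miss their activity entirely. This is why screening should cover roughly 8–512 µg/mL in doubling steps, with all wells inspected.

Here, that range is covered, and every concentration from 128 upward prevents growth. The cloudy wells simply contain too little myricetin. This is an ordinary dose response, consistent with a compound that can remain effective at high concentrations.

Action: Read the plate in the standard way, taking the lowest concentration that reproducibly prevents growth. Report an MIC of 128 µg/mL, along with the strain, broth and incubation time. There is no reversal to investigate, so hourly growth curves are unnecessary.

Limits: Optical readings do not establish killing, which requires viable counts. Flavonol results also vary from one laboratory to another. Confirm the pattern with a fresh series before applying it to a different strain or compound.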